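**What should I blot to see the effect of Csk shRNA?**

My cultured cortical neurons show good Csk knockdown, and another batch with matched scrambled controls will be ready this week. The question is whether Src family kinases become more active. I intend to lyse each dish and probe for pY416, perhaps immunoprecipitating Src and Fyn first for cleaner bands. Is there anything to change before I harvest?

A quick lysate blot could tell you that nothing happened when kinase at the plasma membrane has in fact been activated. Adaptors bring Csk to that membrane, whereas perinuclear Fyn encounters little of it and probably swamps the change. Immunoprecipitation collects both pools, so it leaves the same problem.

Before harvesting, tag surface proteins on the intact neurons with sulfo-NHS-biotin (0.5 mg/mL in PBS, 30 minutes, 4°C), then quench with glycine. Lyse in buffered 1% Triton X-100 containing protease and phosphatase inhibitors. Keep SDS out, because Src and Fyn only reach the beads by holding on to tagged proteins. Set aside input, pull down the remainder with streptavidin, wash, and probe both for pY416 on one unsaturated blot.

With loading proportions fixed, work out pull-down divided by input for every dish, then knockdown divided by control for every pair. Test those values against one. Look for a rising pull-down signal with steady input, and check total kinase on the beads for recruitment. This has had little validation beyond embryonic mouse cortical cultures, so pilot it in yours.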